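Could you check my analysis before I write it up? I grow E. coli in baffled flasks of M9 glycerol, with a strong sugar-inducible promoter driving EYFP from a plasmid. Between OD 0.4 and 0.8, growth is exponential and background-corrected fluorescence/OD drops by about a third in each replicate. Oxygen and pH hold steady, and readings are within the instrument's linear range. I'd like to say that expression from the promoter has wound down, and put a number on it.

Your reading is reasonable. A falling ratio in minimal glycerol is suspect when the reporter is strongly expressed EcFbFP or PpFbFP, because those flavin-binding proteins can lose signal through degradation, and possibly cofactor shortage, while the promoter carries on. You are using EYFP, which forms its own chromophore, is normally stable, and has the oxygen it needs in your flasks. You can do the standard calculation with the data you have.

For each flask, fit ln(OD) against time to obtain μ. Over the same interval, fit the natural log of your corrected ratio c to obtain s. Net production per biomass is c(μ + s).

Losing a third in one doubling puts s near −0.6μ. Production is therefore about 0.4μc, or roughly 40% of what would hold the signal at its current level. A complete stop would have halved the ratio.

Plot production with the spread among flasks and describe expression as reduced but continuing. Bear in mind that chromophore maturation makes fluorescence lag slightly behind synthesis.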